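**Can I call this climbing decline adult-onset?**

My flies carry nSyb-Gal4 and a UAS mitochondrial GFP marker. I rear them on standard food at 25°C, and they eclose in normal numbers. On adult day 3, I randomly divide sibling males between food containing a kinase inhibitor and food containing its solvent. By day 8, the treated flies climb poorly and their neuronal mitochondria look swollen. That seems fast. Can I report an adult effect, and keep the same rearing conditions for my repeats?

**Best answer**

Yes to both. A quick decline deserves suspicion when its cause was already present during development and was supposed to be switched off. That happens with nSyb-Gal4 RNAi restrained by trimethoprim-stabilized Gal80-DD. Repression is only partial at 25°C, so flies can emerge in good numbers while already damaged. Those experiments need rearing on 1 mM trimethoprim at 18°C, transfer to plain food at 25°C at eclosion, and checks of day-1 climbing and cellular defects.

Your flies first met the inhibitor on day 3 of adulthood, so it cannot have acted on them as larvae or pupae. Gal4 drives only your marker, and the randomized siblings share both that marker and their developmental history. Cooler rearing would roughly double your wait without removing any early exposure.

Carry on at 25°C. Compare inhibitor and solvent groups at matched ages, treat each vial as a replicate, and score the mitochondria blind. If the repeats agree, report that adult exposure impairs climbing and alters neuronal mitochondria. Because the whole fly receives the compound, leave open which tissue causes the climbing defect.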